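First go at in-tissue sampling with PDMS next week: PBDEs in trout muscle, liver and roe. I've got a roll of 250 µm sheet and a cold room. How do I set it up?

I'd put thin strips directly into the tissue at 4 °C and move them regularly to fresh spots. Fatty tissue can equilibrate within two or three days, but lean muscle and liver may need a week or more because the tissue touching the polymer gets depleted.

Cut strips of about 1 × 4 cm, roughly 100 mg each. Clean them by Soxhlet in ethyl acetate for two to three days, or with several overnight soaks, then dry and weigh them on a microbalance. Start now, and cut spares.

Slide the strips into scalpel slits in the muscle, and bury them in homogenised liver and crushed roe in foil-covered glass jars. Allow at least 10 to 20 g of tissue per strip, pooling livers if necessary, to keep PBDE removal below about 5%. Relocate or stir eight to ten times daily in the lean tissues.

For this first run, pull triplicates at one, two, four, seven and nine days and look for a plateau in ng per gram of polymer. If fish are scarce, prioritise muscle. Liver spoils first, so note its condition. If levels are still climbing, use thinner sheet or more frequent mixing next time. For very lean samples, solvent extraction is the fallback.

On retrieval, rinse briefly with water, wipe thoroughly with lint-free tissue, dry and reweigh. A gain of several percent suggests leftover surface fat. Extract twice overnight in 2 mL of ethyl acetate with labelled standards, exchange into hexane, clean over acidified silica and concentrate to 50 to 100 µL for GC-MS. Carry blank strips throughout, and limit light and dust exposure.

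Absorbed lipid brings extra PBDEs with it, so divide the polymer concentration by (1 + Kf), where K is the congener's lipid/PDMS partition coefficient and f is the fractional weight gain. Use each strip's own gain, since uptake can differ between tissues without following their fat content. Then multiply by K to get lipid-based concentrations. Don't count on BDE-209 equilibrating. Check your detection limits beforehand, since 100 mg of polymer holds only as much PBDE as a few milligrams of lipid, and freeze some of each tissue for lipid content and a conventional comparison.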